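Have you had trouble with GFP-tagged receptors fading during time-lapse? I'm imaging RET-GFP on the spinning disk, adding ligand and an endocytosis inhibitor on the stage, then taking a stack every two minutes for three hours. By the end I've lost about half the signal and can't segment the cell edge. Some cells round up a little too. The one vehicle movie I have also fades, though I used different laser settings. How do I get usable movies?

This is most likely photobleaching, a common problem over ninety stacks, and the rounding suggests some phototoxicity. I'd start by cutting the light dose at least fourfold:

- Image every two minutes for the first twenty, then every ten.
- Take five to seven planes about 1 µm apart, using hardware autofocus.
- Halve the laser power and use 2 × 2 binning, with exposures around 100 ms.
- Segment on a far-red membrane marker so the outline doesn't depend on RET. An expressed CAAX marker works well, since dyes internalise over hours.
- Use low-fluorescence medium at 37°C, with humidity and CO2 or HEPES.

To check the cause, run vehicle and inhibitor with ligand at identical settings, including fields imaged only at the start and end. If those stay bright and flat, light is the problem. If they fade too, suspect ligand-driven RET degradation and confirm with a no-ligand well. Rounding only with inhibitor calls for a lower dose, while rounding in both suggests stage conditions or RET signalling itself.

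Your current vehicle movie can't serve as a bleaching correction because the settings differ. If gentler imaging is too dim, film the first thirty minutes and use fixed samples for later times.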